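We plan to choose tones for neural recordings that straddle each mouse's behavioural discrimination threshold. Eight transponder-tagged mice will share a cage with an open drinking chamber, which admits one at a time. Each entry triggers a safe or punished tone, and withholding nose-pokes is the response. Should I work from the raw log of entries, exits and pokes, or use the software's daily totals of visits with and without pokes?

**Best answer:** Confusing cage mates is no concern, since they are tagged and enter singly.

The trouble with totals is that they treat unlike events as interchangeable, and an effect confined to some is watered down by the others. In cell extracts, a signalling increase restricted to the phase before division can vanish among cells in other phases.

Your equivalent is the mouse that darts in and out, probably with no intention of drinking. The software credits it with withholding, which inflates false alarms, lowers d′ and overestimates the threshold. Your supposedly subthreshold tones could then be ones the mouse distinguishes.

Use the raw log. Plot safe-visit durations, ideally from before conditioning, and look for a sharp peak of brief, pokeless visits. If there is one, fix a cutoff covering it before calculating d′, and drop all shorter visits for both tones. Keep longer pokeless visits. Some quick exits are real avoidance, so report thresholds with and without exclusion, and choose recording tones that bracket both estimates.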